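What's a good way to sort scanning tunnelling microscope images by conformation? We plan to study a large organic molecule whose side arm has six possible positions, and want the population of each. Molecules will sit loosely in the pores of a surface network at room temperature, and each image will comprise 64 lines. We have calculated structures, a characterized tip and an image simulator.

Your images are collected piecemeal from something free to rattle, so comparing them directly with calculated stills would impose an untested zero on its motion. Errors in an imposed assumption tend to emerge in whatever you estimate. Dengue prevalence estimators that assume comparable patients across hospitals can read high, probably by interpreting unrelated differences as disease.

For you, rattling might be interpreted as arm movement, filling states that are really rare. In high-speed AFM of proteins, motion between lines misleads whole-image matching even with a known tip and restricted tilt. For your instrument, that's only a suspicion.

To settle it, simulate known conformations line by line, drawing a new displacement and rotation for each line. Tune the amounts to span the raggedness of pilot images, and see whether static matching returns the right labels. If it fails, train a classifier and denoiser on those images and their clean counterparts, and test on independent simulations. Assign the arm position first, then fit only that structure's orientation to the denoised image.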